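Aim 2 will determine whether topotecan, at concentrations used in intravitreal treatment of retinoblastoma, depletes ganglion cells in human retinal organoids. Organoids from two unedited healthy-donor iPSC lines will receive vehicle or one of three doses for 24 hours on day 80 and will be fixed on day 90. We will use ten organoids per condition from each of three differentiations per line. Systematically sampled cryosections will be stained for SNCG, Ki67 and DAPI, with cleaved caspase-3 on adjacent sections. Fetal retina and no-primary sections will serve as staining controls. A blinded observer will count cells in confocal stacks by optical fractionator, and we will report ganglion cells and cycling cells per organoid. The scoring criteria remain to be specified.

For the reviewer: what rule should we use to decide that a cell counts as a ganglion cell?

The ten days between dosing and fixation bear directly on the scoring rule. Apoptosis after a 24-hour topotecan pulse is likely to peak within a few days, so waiting longer gives less caspase signal even as cell loss becomes more complete. Caspase staining on adjacent sections also cannot classify an individual counted cell. The rule must therefore identify survivors. The same delay helps here, because transient suppression of transcription by topotecan should largely have worn off, although persistently injured neurons could still express less SNCG.

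SNCG is a reasonable identifier at this age. It is strongly expressed in developing human ganglion cells, and these should still be present at day 90, although their natural decline in organoids may have begun. Age-matched vehicle controls account for that decline. Fetal retina and no-primary sections establish the expected pattern and background. Because SNCG also fills axons, a process passing a neighboring nucleus could be mistaken for a cell body, but confocal stacks allow the two to be distinguished.

Topotecan preferentially kills cells in S phase, so progenitor loss may shrink and disorganize the organoids. That would distort percentages or densities, but fractionator totals avoid the problem. It does argue against requiring a particular layer or soma size, since treatment could alter both. Ganglion cells are postmitotic, so Ki67 provides a useful exclusion, though its absence alone proves nothing about identity in a tissue containing arrested progenitors.

I am fairly confident that the proposed stains are sufficient. I recommend counting a cell as a ganglion cell when SNCG-positive cytoplasm surrounds an intact, nonpyknotic, Ki67-negative DAPI nucleus through consecutive optical planes, wherever it lies in the organoid. Count it once, when the nucleus first comes into focus within the disector, and exclude isolated fibers and debris. As the one precaution, fix the positivity threshold from the staining controls before scoring, low enough to include clearly stained but dim somata, so that weakened survivors are not recorded as lost.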